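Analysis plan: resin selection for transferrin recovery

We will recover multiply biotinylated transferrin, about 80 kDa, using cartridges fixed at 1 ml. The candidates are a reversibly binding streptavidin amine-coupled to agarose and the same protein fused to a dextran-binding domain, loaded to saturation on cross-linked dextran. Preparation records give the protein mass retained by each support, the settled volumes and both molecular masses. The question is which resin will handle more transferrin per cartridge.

Resins will be ranked by ligand density multiplied by targets bound per ligand. Ranking by accessibility alone would favour the oriented fusion, but it can saturate its support so sparsely that amine-coupled agarose binds about twice as much per millilitre.

1. We will calculate density in nmol/ml as retained mg/ml × 1,000 ÷ assembled ligand mass in kDa, including all anchors and linkers. Milligrams alone would flatter the fusion.

2. Predicted capacity in mg/ml will be density × 2 usable sites × efficiency × 80 ÷ 1,000. Starting efficiencies will be 0.5 for amine coupling and 0.75 for the fusion. On these assumptions, the fusion needs two thirds of the agarose's density to draw level.

3. Because those efficiencies rest on little evidence, we will overload three cartridges of each resin, allow 30 minutes of contact, and subtract the protein in the flow-through and washes from the input. Eluates will be assayed to establish recovery.

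4. We will select the higher measured capacity, provided recovery is adequate, and routinely load 80% of it.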